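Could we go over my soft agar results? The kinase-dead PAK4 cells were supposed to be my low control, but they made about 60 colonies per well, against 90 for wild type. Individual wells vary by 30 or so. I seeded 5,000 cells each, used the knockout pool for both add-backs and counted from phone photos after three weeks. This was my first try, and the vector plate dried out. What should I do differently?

I'd repeat it with a working vector control before changing constructs. With wells varying by 30, one experiment can't reliably separate 60 from 90, and without vector you don't know whether 60 is simply the background.

That is my first bet, because many lines form colonies without PAK4, and unedited cells in a knockout pool can grow out over three weeks. Next is counting noise from clumps and phone photos. Third is real rescue by the mutant, since PAK4 has kinase-independent functions, especially plausible if it's overexpressed. Before replating, blot parental, vector and both add-backs for PAK4. If the pool retains much protein, re-sort it or use two verified knockout clones. If the add-backs differ, match them near endogenous levels.

Run those four lines in triplicate in six-well plates, with 1.5 mL of 0.6% agar underneath and 5,000 cells in 1.5 mL of 0.35% on top. Strain to single cells, make one master mix per line and have the agar at about 40°C when mixing, since hotter kills cells and cooler sets unevenly. Check for clumps the next day. Spread each line across plates so one accident can't cost you a whole control, fill the gaps between wells with sterile water and feed 200 µL of medium twice weekly.

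At three weeks, stain with 0.005% crystal violet and image on a scanner or gel imager with a scale. Count blinded in Fiji using one size cutoff, such as 100 µm, and record colony size too. Do three independent experiments.

If vector matches kinase-dead and both fall below wild type, your control worked and the background is just high. If kinase-dead consistently beats vector, suspect a kinase-independent contribution. Confirm by checking substrate phosphorylation against vector and testing a second mutant, such as D440N, since some nominally dead kinases keep enough activity to rescue. If vector matches parental despite a clean knockout, this line doesn't need PAK4 for colony formation. Should agar stay noisy, try growth in ultra-low-attachment plates with an ATP readout after about a week.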